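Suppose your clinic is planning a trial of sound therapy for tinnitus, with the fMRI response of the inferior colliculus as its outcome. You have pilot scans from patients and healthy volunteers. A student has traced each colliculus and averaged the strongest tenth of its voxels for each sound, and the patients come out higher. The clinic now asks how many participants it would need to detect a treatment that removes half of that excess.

Ordinarily you would put half the pilot difference into a power calculation, trusting measurement bias to cancel between groups. But the outline can affect patients more than controls, and the excess may vanish with a common template and fixed voxels. So remeasure first. Swap blind tracings for an atlas mask, holding voxel selection constant, because the outline seems to matter most. Then, separately, use one voxel set across sounds. Evidence is thin, and neither outline is proven better. Size the trial on that excess only if its direction and rough magnitude survive.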